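Can a helper ingredient change an experiment's outcome? Certain charged dyes must clump together to make hydrogen under light. Concentrated ascorbate, supplied to donate electrons, can dissolve the clumps and stop production, probably by displacing the ions that hold them together.

Likewise, citrate-phosphate buffer, added to steady a yeast culture at neutral pH, can greatly delay growth, though nobody knows why. The shared pattern is that something plentiful does more than its assigned job.

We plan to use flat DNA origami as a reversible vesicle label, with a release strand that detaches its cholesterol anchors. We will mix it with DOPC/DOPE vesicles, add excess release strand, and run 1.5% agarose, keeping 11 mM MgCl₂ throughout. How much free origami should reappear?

Match the parts first.

| Helper | Assigned job | Side effect |
|---|---|---|
| Ascorbate | Donates electrons | Dissolves dye |
| Buffer | Holds pH | Delays growth |
| Magnesium | Stabilises origami | Can bridge DNA to lipid |

The first two suppress a process, whereas magnesium can add binding. Less origami may therefore reappear than was cut loose, making a working release strand look faulty. Findings conflict across laboratories, so check whether anchor-free origami shifts too.

To measure anchoring alone, omit magnesium from origami, vesicles, gel and running buffer. Extra NaCl in the tube cannot be trusted to counter magnesium in the tank. Filter-exchange into 50 mM HEPES, 500 mM NaCl, pH 7.6, verify folding by microscopy, and run in 0.5× TAE on ice.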